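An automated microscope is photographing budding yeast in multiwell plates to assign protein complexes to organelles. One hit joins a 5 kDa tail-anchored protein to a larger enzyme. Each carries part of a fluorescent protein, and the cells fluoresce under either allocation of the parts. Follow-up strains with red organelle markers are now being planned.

Signal at an organelle requires delivery of both fusions, followed by binding. A fragment larger than its host protein can abolish delivery to one organelle while preserving another. Hence two fluorescent strains can yield different maps, and neither brightness nor fragment size identifies the faithful one.

For M markers, therefore, build 2 × M strains, covering both allocations. Delivery also depends on tagged end and abundance, so vary terminus and promoter strength. Because the prevalence of these effects is uncertain, compare the maps directly and verify differences using untagged protein.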